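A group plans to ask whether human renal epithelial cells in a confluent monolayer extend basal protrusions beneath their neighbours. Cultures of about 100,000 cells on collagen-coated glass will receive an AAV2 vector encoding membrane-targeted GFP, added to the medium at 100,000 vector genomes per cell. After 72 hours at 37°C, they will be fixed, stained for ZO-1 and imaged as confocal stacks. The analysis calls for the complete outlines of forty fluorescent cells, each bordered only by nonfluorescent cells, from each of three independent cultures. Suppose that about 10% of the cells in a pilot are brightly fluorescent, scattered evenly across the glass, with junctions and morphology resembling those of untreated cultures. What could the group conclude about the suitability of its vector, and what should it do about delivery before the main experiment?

Is 10% too low? It would be for an experiment that needed to alter the whole monolayer, but here I need to see one cell's membrane against dark neighbours. If most cells were fluorescent, a basal protrusion would disappear into the signal of the cell above it.

Will there be enough isolated cells? With roughly six neighbours per cell and independent labelling, the chance that all six are dark is 0.9⁶, or about 0.53. Each culture should then offer about 100,000 × 0.10 × 0.53 = 5,300 candidates, against the forty required. Even if only one in ten could be traced completely, there would be plenty.

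Could clustering undermine that estimate? Division after transduction might produce labelled pairs, but the pilot shows even scattering, and the surplus is large. Could many apparently dark neighbours be faintly labelled? Some might be, but the bright cells should still stand out, and each candidate's neighbours will be visible in its stack.

Might the vector be damaging the cells, or expressing too weakly? The normal junctions and morphology argue against appreciable damage, and the brightness shows that 72 hours is sufficient. Could AAV2 favour an unusual subset? That is a possible limit on estimating how common protrusions are, but the labelled cells look ordinary, and it would not prevent the group from showing that protrusions occur.

Would more efficient delivery help at all? At 30% labelling, I would expect 100,000 × 0.30 × 0.7⁶, or about 3,500 isolated cells, which is fewer, with more surrounding fluorescence to confuse the tracing.

I would conclude that the vector is well suited to this experiment, and keep the vector, dose and timing unchanged. I am highly confident that each of the three cultures will supply forty suitable cells.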